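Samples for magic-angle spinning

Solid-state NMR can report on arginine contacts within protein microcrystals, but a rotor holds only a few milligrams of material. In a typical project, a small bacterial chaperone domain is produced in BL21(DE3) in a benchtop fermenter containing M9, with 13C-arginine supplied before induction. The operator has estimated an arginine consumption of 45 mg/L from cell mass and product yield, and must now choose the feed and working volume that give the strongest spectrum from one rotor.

With the rotor's capacity fixed, signal depends on enrichment, and enrichment is a sigmoidal function of the arginine dose. In E. coli able to synthesize arginine, it remains low until about 40 mg/L and rises beyond 85% at 80–120 mg/L. A feed of 45 mg/L lies near the foot of this rise. Mass balance thus understates the need, despite feedback inhibition and ample glucose and ammonium.

The starting point is 100–120 mg/L of free arginine, multiplied by 1.2 for the hydrochloride. It is added at an OD600 near 0.6, followed by induction after 30 minutes and three hours of expression at 37 °C. A limited stock calls for a smaller working volume at the same concentration.

These values have not held uniformly across laboratories, and denser or longer fermentations need their own calibration. Grow small cultures at 40–160 mg/L under the intended conditions, and measure enrichment by solution HSQC against unlabeled protein before crystallization. Fit a sigmoid to the results and adopt the lowest dose on its plateau.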